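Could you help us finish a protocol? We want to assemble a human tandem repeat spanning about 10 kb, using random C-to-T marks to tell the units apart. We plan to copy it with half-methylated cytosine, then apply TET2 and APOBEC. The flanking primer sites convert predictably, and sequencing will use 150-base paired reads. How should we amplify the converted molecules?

You need complete copies of something both long and substantially rewritten. With templates like that, a reagent that seems to have finished its job upstream can still matter for amplification, and leaving it out can cost nearly all the product. The reason hasn't been established.

Your rewritten template is the marked array. If a routine PCR failed, you would naturally blame the repeats, and might abandon a region that could have been assembled.

Use 5-methyl-dCTP twice: when you create the pattern, and again in the PCR after conversion. It can rescue 10 kb templates that fail with standard dNTPs, and it still pairs with G. Choose a long-range polymerase that reads uracil and incorporates the analogue. Start with 100 µM each of 5-methyl-dCTP and dCTP, 200 µM each of the other three, and about 2 mM magnesium, extending at 65–68 °C for 10–15 minutes. Experience is confined to one region and the best ratio is unsettled, so include a standard-dNTP tube and compare the full-length bands before committing your samples.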